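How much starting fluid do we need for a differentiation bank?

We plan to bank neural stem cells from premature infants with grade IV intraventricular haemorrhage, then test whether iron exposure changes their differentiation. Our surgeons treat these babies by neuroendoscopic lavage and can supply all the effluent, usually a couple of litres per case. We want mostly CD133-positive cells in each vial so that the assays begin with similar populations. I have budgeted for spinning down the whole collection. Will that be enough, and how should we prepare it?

Best answer: Build the bank from the first syringe of bloody cerebrospinal fluid, and keep the remaining effluent out of it. By passage 3, that initial fluid usually gives a CD133-positive majority, while lavage gives something like one cell in four. Spinning everything together would probably reduce purity, leaving your iron assays to measure the responses of a more mixed population.

1. Arrange for the surgeon to attach a 50 mL syringe to the outflow channel and aspirate with minimal suction before any Ringer's solution goes in. Have it capped and marked as the first draw.
2. Process it promptly and alone, centrifuging at 370 × g for 10 minutes. Red-cell removal is unnecessary.
3. Resuspend in DMEM/F12 containing N2, B27, nonessential amino acids, antibiotics, 2 µg/mL heparin, 20 ng/mL EGF, 20 ng/mL FGF2 and 10 ng/mL LIF.
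4. Plate on Matrigel or poly-L-ornithine/laminin. Try several starting densities, since the best one is unknown.
5. Replace the medium after 24–48 hours, looking for small aggregates among the erythrocytes.
6. Reseed at 12,000 cells/cm² at each passage, and allow about four days per doubling.
7. Before banking at passage 3, look for roughly 60% CD133 positivity and no CD45 by flow cytometry. Most cells should express SOX2, nestin and NKX2.1, with little PAX6. Some CD34 is compatible with a good culture.
8. If you need greater purity, use magnetic CD133 sorting after expansion. Further passaging is unlikely to raise it.

This choice improves the proportion of positive cells but does not tell you the total yield, so base your vial numbers on counts from your early donors. Expect those donors to vary widely. The evidence is narrow, and lavage does contain some stem-like cells, so it is worth growing a separate backup from it and comparing each infant's two cultures at a matched passage.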